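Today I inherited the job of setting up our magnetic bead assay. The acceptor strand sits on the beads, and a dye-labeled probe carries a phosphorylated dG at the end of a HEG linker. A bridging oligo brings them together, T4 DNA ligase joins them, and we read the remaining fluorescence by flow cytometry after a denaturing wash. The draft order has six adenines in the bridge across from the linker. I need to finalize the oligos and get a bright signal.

The cytometer only sees what gets ligated, so I should check whether that dG can reach the acceptor. HEG stretches to 24.5 Å, and multiplying by 0.79 gives a typical span near 19 Å. For n stacked bases, with m = n + 1, the span is √[(3.3m)² + (20 sin(17.3° × m))²] Å. Six come to about 29 Å, which is too far, and two come to 18.6 Å.

I can see why adenines looked tidy, but their stacking would prop the ends apart. I would get dim beads and probably blame the loading. I will order two thymidines instead. If we need all six positions, I will make them thymidines, which can apparently loop out and should give tens of times more joining.

The looping is an inference, and I cannot assume solution behavior carries over exactly to beads. I will therefore compare two, three and six thymidines, first on a denaturing gel and then on beads. ATP stays at or below 33 µM so that adenylated probe does not pile up, and a bridge mismatched at the dG will show me the background.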